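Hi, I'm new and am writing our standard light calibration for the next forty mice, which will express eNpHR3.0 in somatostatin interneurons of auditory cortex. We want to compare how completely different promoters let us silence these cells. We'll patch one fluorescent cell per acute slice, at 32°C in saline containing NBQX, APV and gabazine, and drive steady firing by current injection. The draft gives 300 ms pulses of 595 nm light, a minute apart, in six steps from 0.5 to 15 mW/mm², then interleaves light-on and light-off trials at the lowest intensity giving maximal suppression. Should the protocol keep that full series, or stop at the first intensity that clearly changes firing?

It helps to picture two cells, each expressing the pump from a different promoter. Both might slow noticeably at the dimmest setting, yet one might fall silent with more light while the other never loses more than half its spikes. Stopping at the first clear change would make them look alike. Since you want to know how completely they can be silenced, you need the top of each response curve, and six steps take only about six minutes.

Next, consider whether those extra pulses could distort the later trials. Halorhodopsin pumps chloride into the cell, which can alter inhibitory transmission, but your pulses are brief and gabazine blocks the GABA-A receptors through which that would mainly act. A minute also allows ample recovery of the pump and time to clear chloride. Heating would affect every promoter group, but 300 ms of amber light at these intensities deposits very little energy. Any rebound spikes come after the light ends, outside the period in which you measure suppression.

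The cells' histories are well matched too. Using one cell per slice means that none has sat through a neighbour's calibration. The blockers remove fast synaptic effects from other illuminated cells, and interleaving light-on and light-off trials takes care of slow drift.

Different promoters may produce different amounts of pump, so cells may end up being tested at different intensities. That is part of what you want to measure, and the common series lets you compare them at equal light as well as at their best suppression.

Keep the full six-step series, followed by interleaved trials at the lowest intensity giving maximal suppression, just as drafted. I am confident this is the right calibration for comparing how completely your promoters allow silencing.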